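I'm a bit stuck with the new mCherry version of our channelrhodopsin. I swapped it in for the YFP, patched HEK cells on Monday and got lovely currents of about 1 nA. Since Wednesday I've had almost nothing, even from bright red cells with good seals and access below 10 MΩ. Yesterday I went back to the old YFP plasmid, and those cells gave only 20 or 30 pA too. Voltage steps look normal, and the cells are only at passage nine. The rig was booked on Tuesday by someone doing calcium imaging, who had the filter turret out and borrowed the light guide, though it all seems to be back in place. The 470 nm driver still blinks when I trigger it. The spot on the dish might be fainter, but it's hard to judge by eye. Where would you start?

I'd start with the light path. Both constructs have failed since it was taken apart, and a blinking driver doesn't tell you how much light reaches the cells. Measure 470 nm power under the objective, then remeasure after each of these checks:

1. Reseat the light guide fully at both ends and check the collimator. A few millimetres of gap can lose most of the light.
2. Check that the right cube is in the right slot, correctly oriented and clicked home. A Fura-2 or mCherry cube will pass very little 470 nm excitation.
3. Look for a neutral density filter left in, a closed diaphragm, or a partly moved shutter or slider.
4. Check the driver's current limit and modulation mode, which may have been turned down for imaging.
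5. Compare power entering and leaving the guide, and try a spare if it is kinked or transmits poorly.

Divide power by spot area. Roughly 1 to 10 mW/mm² should give large currents. Without a meter, compare a fluorescent slide with earlier images at identical settings, or patch the same transfection on another rig. It's also worth asking Tuesday's user what they changed.

If the light proves fine, try a fresh transfection with fresh all-trans retinal at about 1 µM. Once the currents return, tape the power reading and settings to the rig for a quick check after shared sessions.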